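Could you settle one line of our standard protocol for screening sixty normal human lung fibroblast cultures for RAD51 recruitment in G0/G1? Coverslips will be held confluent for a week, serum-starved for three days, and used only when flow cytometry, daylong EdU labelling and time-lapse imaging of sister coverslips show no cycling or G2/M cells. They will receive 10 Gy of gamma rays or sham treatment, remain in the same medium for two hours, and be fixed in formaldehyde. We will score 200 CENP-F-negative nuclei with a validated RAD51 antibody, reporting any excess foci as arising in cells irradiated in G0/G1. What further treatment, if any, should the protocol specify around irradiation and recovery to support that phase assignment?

If our phase assignment proved wrong, the likeliest weak point would be equating CENP-F negativity with G0/G1. Early S-phase cells can have little CENP-F and readily form RAD51 foci. In a growing culture, that would justify adding EdU around irradiation so that we could exclude them individually.

Here, though, we would need those cells to exist despite a week of confluence, three days of starvation and sister coverslips showing no cycling. Daylong EdU labelling would reveal even a small trickle through S phase, while flow cytometry and CENP-F address cells lingering in G2. A long-arrested G2 cell might lose CENP-F, but would still have 4N DNA content. An occasional cell could escape these checks, yet a population big enough to shift a count of 200 nuclei would have to be consistently missing from the sisters. Identically handled coverslips give us no reason to expect that.

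Could the treatment itself push cells into S phase? Fresh serum might start that process, but we are keeping the same medium. Quiescent fibroblasts also need many hours to reach replication after stimulation, and we fix at two. In normal cells, 10 Gy reinforces arrest through p53 and p21. Nor is there a detectable G2/M population that could divide during recovery and be scored as G1, and the sham covers handling and pre-existing foci.

An added EdU pulse would therefore largely repeat what we already know. Aphidicolin could disturb repair synthesis and alter the foci we want to count, while a mitotic blocker would have no divisions to prevent.

The line should read: "No further treatment is required; irradiate or sham-treat, leave in the same medium for two hours, and fix." We can be highly confident that the existing checks support assigning excess foci to cells irradiated in G0/G1.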